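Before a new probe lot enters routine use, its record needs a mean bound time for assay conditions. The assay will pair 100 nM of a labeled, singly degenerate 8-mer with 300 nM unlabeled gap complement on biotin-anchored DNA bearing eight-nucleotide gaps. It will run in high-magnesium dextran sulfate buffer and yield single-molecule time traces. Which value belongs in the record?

Most people would copy the probe-only dwell, but matched competitor can markedly shorten measured dwells without a designed toehold.

1. Measure dwells and total binding without competitor, to set a baseline.

2. Repeat with matched and mismatched competitors separately, including 300 nM, because counts alone cannot separate rarer events from shorter ones.

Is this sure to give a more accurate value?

No, your dwells may not change. Evidence is limited and results differ between labs, which is why you check.

3. Keep the baseline if dwells stay flat. If they fall, record the matched 300 nM value, since that describes the assay.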